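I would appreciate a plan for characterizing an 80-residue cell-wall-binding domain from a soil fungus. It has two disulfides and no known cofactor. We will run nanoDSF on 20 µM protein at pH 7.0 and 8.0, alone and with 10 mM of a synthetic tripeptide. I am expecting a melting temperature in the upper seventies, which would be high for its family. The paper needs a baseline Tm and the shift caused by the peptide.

Melting the stock straight away could credit the domain with stability that belongs only to your preparation. Unusually high Tm values in such domains can fall toward ordinary ones after treatment with Chelex chelating resin. The likely cause is stray metal binding the folded state, and even pure, monomeric protein can carry some. Build the experiment around a treated and untreated pair.

1. Divide the protein and peptide stocks, leaving half of each untouched.
2. Wash the Chelex and equilibrate it in each assay buffer until the pH stays put. Fresh resin is alkaline.
3. Treat protein, buffer and peptide in separate tubes. Begin with about 50 mg of resin per mL and an hour of gentle mixing. Do include the peptide, since a 0.1 mol% metal impurity at 10 mM would contribute 10 µM metal, half your protein concentration.
4. Take off the resin, keep the solutions in metal-free plastic, and measure pH and protein concentration again.
5. At both pH values, melt untreated protein with and without untreated peptide, and treated protein with and without treated peptide. Use triplicates, equal protein concentrations and one ramp rate.
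6. Take Tm(untreated) − Tm(treated) as the treatment effect, and Tm(treated, with peptide) − Tm(treated, alone) as the peptide shift. That shift can survive even when the baseline falls.

An unchanged Tm means direct melting is suitable. A drop larger than replicate scatter needs checking, because resin could also alter the buffer or protein. Add about 1 mM pH-matched EDTA to untreated protein and about 20 µM zinc, one equivalent, to treated protein. A comparable drop with EDTA and recovery with zinc support metal removal. Without them, investigate other metals, pH and protein damage before accepting the number.

Once the drop passes, publish the treated baseline and shift, describe the treatment, and label the untreated figures "as purified".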